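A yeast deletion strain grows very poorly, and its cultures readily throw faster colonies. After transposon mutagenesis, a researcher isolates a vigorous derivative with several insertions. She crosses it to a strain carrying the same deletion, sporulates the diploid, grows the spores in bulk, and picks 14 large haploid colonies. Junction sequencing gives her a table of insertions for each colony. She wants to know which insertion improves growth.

The filter follows from the ways a colony can enter this table.

1. A colony can be large because it inherited the tagged suppressor or because it acquired another. When disabling any of many genes improves growth, new suppressors are plentiful, and bulk growth enriches them. Let e be the fraction of picked colonies that lack the original. Their absences are real, so extra reads cannot fill them in.

2. If exceptions are independent, all n colonies carry the causal insertion with probability (1 − e)^n. For n = 14 and an illustrative e = 0.04, this is 0.56. Keeping only universally shared insertions would lose the answer more than four times in ten.

3. Allowing k absences raises retention to the sum of C(n, j) × e^j × (1 − e)^(n − j) for j from 0 to k. Choose the smallest k giving more than about 95%. One absence gives 89% and two give 98%, so she should require 12 of 14.

4. An unlinked neutral insertion reaches half the spores. It passes with probability (1 + 14 + 91)/2^14, below 1%, so the allowance costs little.

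5. Colonies from one culture can share a new suppressor by descent. She should treat absences confined to one lineage as one possible event, and keep near misses even beside perfect matches, which may merely be linked.

6. She should confirm each absence by PCR, cross the exception to a carrier of opposite mating type, and dissect tetrads. Unlinked suppressors yield about one quarter slow spores, which excuses the absence. Allelic suppressors yield essentially none, which counts against the candidate.

7. The value of e is unknown for this strain, so she should update it by genotyping more colonies. An independent disruption of the gene in the unsuppressed background then tests causation.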